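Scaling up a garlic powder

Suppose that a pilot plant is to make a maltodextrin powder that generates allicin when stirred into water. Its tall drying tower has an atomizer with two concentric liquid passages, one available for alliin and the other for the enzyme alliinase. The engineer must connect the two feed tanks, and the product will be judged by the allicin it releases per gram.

Connect alliin to the central passage and alliinase to the surrounding one. The centre looks safer for a protein, but with a three-fluid nozzle running maltodextrin feeds at 2.5 mL/min each, putting the enzyme there costs over a fifth of the allicin. Usable alliin goes missing, so fresh enzyme cannot repair the loss. The advantage is unproven in a pilot tower, so dissolve a first sample for an hour and compare it with the maximum of 0.46 mg allicin per mg alliin. Commission the tower with enzyme outside, equal flows and a 1:10 enzyme-to-alliin mass ratio.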